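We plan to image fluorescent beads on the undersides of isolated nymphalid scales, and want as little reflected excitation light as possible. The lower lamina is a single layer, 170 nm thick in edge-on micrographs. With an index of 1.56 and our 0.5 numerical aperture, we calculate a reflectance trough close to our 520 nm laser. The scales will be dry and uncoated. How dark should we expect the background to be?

Possibly less dark than you hope, because you are relying on a cancellation whose position has only been computed. Wherever a design sits at a predicted minimum, a systematic error in the model moves it up one side of the valley. Measuring the inputs more precisely won't help if the model itself is slightly wrong for the object.

In your case, an ideal film stands in for the real lamina. If the true trough is at a longer wavelength, the laser will strike its blue side, and you might blame the extra background on your filters.

Such a displacement does occur. Peaks and troughs of these laminae can fall 40–80 nm redward of values calculated from sections, as if the layer were 20–25 nm thicker. This is an empirical finding with no established cause, and correcting for tilt or metal coating doesn't remove it. My provisional expectation is a trough at roughly 560–600 nm.

Not every lab gets the same result, so record underside spectra through your own objective before choosing the beads. Pair them with sections at several thicknesses, fit one offset, and verify it on scales you haven't used. Then match the laser and dye to the measured trough.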